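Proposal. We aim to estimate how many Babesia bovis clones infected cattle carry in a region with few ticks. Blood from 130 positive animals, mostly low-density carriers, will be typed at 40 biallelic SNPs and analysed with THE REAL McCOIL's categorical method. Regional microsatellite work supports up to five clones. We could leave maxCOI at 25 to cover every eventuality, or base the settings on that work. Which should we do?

Review. Covering every eventuality assumes that unneeded values in a model's range go unused. When individual measurements are sparse and other quantities are being fitted at the same time, that assumption can fail.

It can fail in low-transmission malaria simulations, where a generous maxCOI lets some single-clone samples receive very high estimates without one heterozygous call. Many missing or minor-allele calls mark the samples at risk, and the mechanism remains uncertain. Your carriers will probably give patchy genotypes to the same algorithm. I therefore suspect, without evidence from Babesia itself, that you could report heavy superinfection in animals carrying one clone.

Use the regional work, setting maxCOI to 5 and M0 within it. Record each animal's missing, heterozygous and homozygous minor-allele fractions. Then repeat at caps of 10 and 25 with different starting values. If the problem carries over, some homozygous samples should leap upward, and those estimates should be rejected. If animals at 5 instead have heterozygosity supporting more clones, the microsatellite figure is too low and the cap should rise.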